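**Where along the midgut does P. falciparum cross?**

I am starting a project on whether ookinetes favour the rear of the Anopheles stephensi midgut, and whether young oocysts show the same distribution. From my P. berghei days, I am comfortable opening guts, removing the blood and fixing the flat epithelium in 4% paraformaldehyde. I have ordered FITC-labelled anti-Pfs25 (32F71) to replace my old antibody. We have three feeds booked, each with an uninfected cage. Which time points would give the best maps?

**Best answer**

Use 28–32 hours for invasion and 56–62 hours for young oocysts, but change the preparation first. Your new clone appears to lose recognition of ookinetes after paraformaldehyde. You could finish all three feeds with blank sheets from well-infected mosquitoes, and the uninfected cages would give no warning, since blank is their expected result. An altered epitope is the likely but unproven cause. Other Pfs25 antibodies may behave differently.

Before the booked feeds, take bloodmeal ookinetes from an infected batch and stain them side by side, with and without your fixation. Include uninfected material. Even a quick prefixation needs this test, and fixed oocysts need their own.

For the oocyst map, leave the guts whole and unfixed. Incubate in FITC-32F71 in PBS, without detergent because the antigen is exposed. Titrate the antibody and try 30 minutes at room temperature first, though that timing comes from homogenates. Wash, mount with the front end marked, and photograph promptly inside containment. Record each round, green-rimmed body on the basal side as a fraction of gut length.

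For the invasion map, section blood-filled guts completely at 2 µm, keeping their orientation. Allow about 300–400 sections each. Examine Giemsa-stained sections at 400–1000× and trace parasites through neighbouring sections to avoid duplicates. Separate those still outside the epithelium, those within it and those already forming oocysts, since many at the wall will not have entered. Sheets are an option only after you validate a different antibody, acetone fixation or staining before fixation.

To confirm that ookinetes formed, dry some homogenate on coated slides, give it two minutes in ice-cold acetone and stain with 32F71. This provides no positions.

Lastly, save mosquitoes from every feed for ordinary oocyst counts on day 10. A heavy infection then, after blank maps, shows that your detection failed.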